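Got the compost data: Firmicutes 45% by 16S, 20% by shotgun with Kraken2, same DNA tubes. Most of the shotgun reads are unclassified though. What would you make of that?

I'd suspect Kraken2's database first, although 16S probably overstates Firmicutes too. Check the denominator before anything else: Kraken2's report percentages include unclassified reads, so 20% with 55% unclassified is 44% of classified reads, and your gap disappears.

If it is already 20% of classified bacterial reads, consider these in order:

1. Many compost organisms lack close reference genomes, making the classified fraction a biased sample. Rerun against a GTDB-based database, followed by Bracken, and add up all the Firmicutes or Bacillota divisions. Size-capped databases and high confidence thresholds also leave more reads unclassified, as does plant or fungal DNA missing from the database.
2. Firmicutes often carry many 16S copies, around ten in many Bacillus species, which could produce a twofold gap. An approximate correction using rrnDB will show whether that is enough.
3. Your primers may underamplify other groups, especially Actinobacteria. Check them in TestPrime, though a group with poor predicted coverage can still be overrepresented if it amplifies better than its competitors. Before changing pairs, look for both excesses and deficits using the test below or group qPCR on the same tubes.

The best single test is to extract 16S reads from the shotgun data with phyloFlash or SortMeRNA and classify them against your amplicon reference. A result near 45% points to the database or copy number, while one near 20% points to PCR bias. For an estimate closer to cell proportions, try SingleM, which uses single-copy markers and handles novel organisms well.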